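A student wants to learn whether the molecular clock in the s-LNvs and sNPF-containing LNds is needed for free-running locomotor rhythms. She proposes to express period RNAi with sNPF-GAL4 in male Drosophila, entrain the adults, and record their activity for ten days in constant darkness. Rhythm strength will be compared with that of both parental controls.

**1. Would normal rhythms show that these cells' clocks are dispensable?**

No, because the RNAi might never reach a working level in them. An sNPF-GAL4 line can miss most of these neurons in reporter stains: one labels fewer than half a cell per type in the average male hemisphere. Whether its unlabeled cells express any useful effector is unknown.

**2. What should she do before recording?**

She should cross her driver to 40xUAS-mCD8::GFP, fix about five entrained male brains at zeitgeber time 20, and stain for GFP, PDF and Timeless. After checking that the mushroom bodies are bright, she counts GFP within the identified clock cells. If she finds around four s-LNvs and two LNds per side, she confirms the knockdown by staining for Period in RNAi flies and controls.

**3. Would weakened rhythms implicate these cells?**

They would not on their own, since the driver acts in many other neurons. She needs independent support, such as the same result from a driver verified in these cells. If her counts are very low, she should validate that other driver before loading any monitors.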